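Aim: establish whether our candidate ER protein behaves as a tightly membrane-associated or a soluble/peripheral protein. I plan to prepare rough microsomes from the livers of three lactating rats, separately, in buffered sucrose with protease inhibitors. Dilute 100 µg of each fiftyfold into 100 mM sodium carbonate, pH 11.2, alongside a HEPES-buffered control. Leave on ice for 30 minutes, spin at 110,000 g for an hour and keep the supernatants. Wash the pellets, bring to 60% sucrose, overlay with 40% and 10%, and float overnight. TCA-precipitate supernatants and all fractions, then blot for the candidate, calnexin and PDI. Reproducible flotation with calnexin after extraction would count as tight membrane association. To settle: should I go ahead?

What could make a soluble protein travel with calnexin here? The obvious route is trapping inside sealed microsomes. A fiftyfold dilution into 100 mM carbonate should overwhelm the original buffer, open the vesicles and release their contents. Although pH 11.2 is slightly milder than the customary 11.5, PDI release relative to the HEPES control will show whether opening was effective.

A protein could also aggregate at high pH and pellet without being attached to a membrane. That would undermine a simple pelleting assay, but flotation addresses it. Protein aggregates should remain in or below the 60% sucrose load, while stripped membranes should rise towards the boundary between 40% and 10%. The HEPES membranes retain ribosomes and may sit lower, but blotting every fraction for calnexin will locate them.

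I also wonder about the tissue, since liver microsomes contain nascent lipoproteins that could carry a luminal protein upwards. However, buoyant particles released by carbonate should mostly stay in the first supernatant, and only washed pellets enter the gradient. Lactation alters hepatic lipid metabolism, but gives me no reason to expect this separation to fail.

Recovery from dilute supernatants is another possible weakness, because TCA precipitation can be incomplete with little protein. PDI provides a check on gross losses, though, and the positive criterion is flotation, which does not depend on an empty supernatant.

Lastly, carbonate resistance cannot prove that a protein spans the bilayer, since lipid anchors and unusually strong peripheral interactions can also survive. The proposed conclusion is only tight association, so it stays within what the method can show.

I would go ahead as planned. I am fairly confident that flotation with calnexin, alongside release of PDI, carries little risk of misidentifying a soluble or loosely bound protein.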